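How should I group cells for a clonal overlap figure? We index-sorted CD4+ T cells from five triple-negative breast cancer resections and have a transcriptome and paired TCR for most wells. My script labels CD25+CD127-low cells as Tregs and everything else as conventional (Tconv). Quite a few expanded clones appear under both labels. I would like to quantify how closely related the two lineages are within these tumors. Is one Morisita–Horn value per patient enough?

You need three, because "everything else" includes CD25+CD127+ cells. In breast tumors these can resemble activated Tregs despite retaining CD127. Your script may therefore be scoring clones shared by two Treg-like groups as sharing between lineages.

Use the index data to relabel wells as CD25-negative Tconv, CD25+CD127-low Tregs or CD25+CD127+ cells. Within each tumor, check whether the last group exceeds Tconv in FOXP3, CCR8, LAYN and CTLA4. High CD40LG, TCF7 and ANXA1 without that program would favor conventional identity. This expectation rests on few tumors, so your own check matters. Inspect the Treg gate for FOXP3-poor, CXCL13-high cells too.

Then calculate all three pairwise similarities per patient, list clones present in all three groups, and sum the within-Treg frequencies of clones shared with each other group. Keep your original grouping only as a sensitivity analysis. If overlap falls after the split, the double-positive cells were driving it up.

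Don't delete them, since they may be an intermediate, although shared clones cannot show the direction of conversion. Finally, compare sparse sharing with your sorting error.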